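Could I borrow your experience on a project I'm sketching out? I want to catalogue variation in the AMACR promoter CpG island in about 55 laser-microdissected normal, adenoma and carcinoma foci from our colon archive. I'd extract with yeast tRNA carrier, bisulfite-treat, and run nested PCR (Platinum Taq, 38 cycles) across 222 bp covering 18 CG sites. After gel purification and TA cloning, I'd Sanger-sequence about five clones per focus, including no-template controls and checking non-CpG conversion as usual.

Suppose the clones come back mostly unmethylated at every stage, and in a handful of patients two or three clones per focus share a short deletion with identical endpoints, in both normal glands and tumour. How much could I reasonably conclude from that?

I first wonder whether bisulfite could make the deletion. It mainly breaks strands, which removes templates, although the resulting T-rich sequence can encourage polymerase slippage. To supply roughly half the clones, a slip would have to occur in the first cycles from very few templates, or be strongly favoured in amplification. It would then have to recur in separate foci from the same few patients while sparing the others. I find that unlikely, since a sequence-driven artefact should scatter across patients.

Template number limits me more. A few hundred archival cells might leave only tens of amplifiable copies, or fewer, after conversion, so five clones need not represent five molecules. Even independent clones would miss a 10% variant about 60% of the time. That weakens frequency estimates, but hardly explains agreement between separately processed foci.

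With clean blanks, I would read two or three clones in five, in both normal glands and tumour, as most likely a heterozygous germline deletion, with no evidence that it arose during tumorigenesis. I would confirm it by PCR of unconverted DNA from those patients' blood or distant normal tissue. I would also conclude that these 18 sites are largely unmethylated throughout progression, without excluding minor methylated populations or inferring any effect on expression.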